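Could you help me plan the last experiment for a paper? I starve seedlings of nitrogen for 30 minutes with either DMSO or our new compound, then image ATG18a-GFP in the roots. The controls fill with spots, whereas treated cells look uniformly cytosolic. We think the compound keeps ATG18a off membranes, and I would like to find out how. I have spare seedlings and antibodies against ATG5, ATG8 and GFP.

First establish whether ATG18a has left membranes, because protein dispersed over many tiny membranes also looks cytosolic. Repeat your exact treatment, lyse the roots without detergent, and blot total, soluble and membrane fractions for ATG18a-GFP and ATG12–ATG5. Normalize pellet signals to a membrane marker, then divide treated by DMSO values. Measure ATG8 lipidation separately on a urea gel. Depleted pellets with unchanged totals would support your idea. Steady or increased binding with less lipidation points to a later block, after the proteins arrive. Until then, claim only that detectable spots are lost.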